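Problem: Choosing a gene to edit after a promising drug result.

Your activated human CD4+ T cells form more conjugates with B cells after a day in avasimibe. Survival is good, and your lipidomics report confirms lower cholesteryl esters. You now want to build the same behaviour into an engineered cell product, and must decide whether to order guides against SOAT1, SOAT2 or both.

Solution: Establish the pathway first, because neither gene may be responsible. Avasimibe also dampens glucosylceramide synthase, encoded by UGCG. Obtain plasma membrane hexosylceramide and ceramide values, and suspect this enzyme if their ratio consistently falls against donor-matched vehicle. Then count conjugates after eliglustat, which selectively inhibits it, and after pactimibe dosed for comparable ester loss. Pursue SOAT genes if only pactimibe copies the benefit without shifting sphingolipids. Pursue UGCG if only eliglustat does, and test both pathways if both do. Never choose UGCG from a D-PDMP match alone, as that inhibitor has other actions.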